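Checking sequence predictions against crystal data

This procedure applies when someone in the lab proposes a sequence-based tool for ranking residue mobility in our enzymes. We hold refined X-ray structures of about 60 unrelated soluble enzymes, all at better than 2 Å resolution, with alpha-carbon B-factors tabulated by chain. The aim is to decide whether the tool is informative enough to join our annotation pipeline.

Most people first correlate the output with B-factors and accept a positive result. However, loops generally have higher B-factors, so any loop finder would pass. Follow these steps instead.

1. Predict secondary structure from sequence and code helix, strand and coil as 1, 2 and 3. Assignments from the crystals would give this baseline an unfair advantage.
2. Compute Spearman correlations with B-factors for tool and baseline within each enzyme, because scales differ between crystals. Average tied ranks, since the baseline has only three values.
3. Apply a Wilcoxon signed-rank test to the paired differences, tool minus baseline, and record their median. Adopt the tool only for a significant gain. This step decides the matter because a small lead may be noise.
4. Score a structure-based simulator identically to see what is attainable. The rough upper reference of 0.7 for NMR ensembles may not carry over to crystals.
5. Inspect strongly negative cases for cofactors, disulfides and lattice contacts, which can restrain loops. B-factors also include static disorder, so claim only better ranking.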